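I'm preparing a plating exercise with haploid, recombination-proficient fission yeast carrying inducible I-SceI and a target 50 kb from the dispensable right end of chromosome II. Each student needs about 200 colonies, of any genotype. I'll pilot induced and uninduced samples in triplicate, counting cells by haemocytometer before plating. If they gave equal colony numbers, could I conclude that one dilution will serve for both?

Induction can change cell size and distort optical density, but your direct counts avoid that problem.

Equal colony numbers often mislead, because they are taken to show that nothing happened when they show only that nothing died. At your site, nearly every cut cell can recover. It drops the chromosome tip, loses about 19 kb more, and gains a new end by recombination at a repeat. Anyone judging the enzyme this way would wrongly call it inactive, and would need an internal site or a distal marker.

You, however, are asking how many colonies will grow, and you are measuring exactly that. A healed cell's colony serves your students as well as an uncut cell's. So yes, use one dilution. Divide 200 by the pilot's plating efficiency, spread that many cells per plate, and keep the pilot's medium and induction time.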